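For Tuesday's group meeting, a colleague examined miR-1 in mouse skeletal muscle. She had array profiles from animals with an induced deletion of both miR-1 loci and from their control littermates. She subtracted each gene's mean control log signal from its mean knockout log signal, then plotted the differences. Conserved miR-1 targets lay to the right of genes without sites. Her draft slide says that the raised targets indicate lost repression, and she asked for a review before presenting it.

Her reading is sound. High targets mislead when "high" means above other genes in the same sample. Such sets often have long, GC-poor 3′UTRs, and their miRNAs are not detectably rarer than those of unshifted sets. Her subtraction, however, follows the same genes from control to knockout, so a gene that is naturally high in both contributes no shift.

She should finish as usual, with a one-sided rank sum test of the differences for targets against genes without sites. If that supports the rightward shift, the slide can stand as written.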